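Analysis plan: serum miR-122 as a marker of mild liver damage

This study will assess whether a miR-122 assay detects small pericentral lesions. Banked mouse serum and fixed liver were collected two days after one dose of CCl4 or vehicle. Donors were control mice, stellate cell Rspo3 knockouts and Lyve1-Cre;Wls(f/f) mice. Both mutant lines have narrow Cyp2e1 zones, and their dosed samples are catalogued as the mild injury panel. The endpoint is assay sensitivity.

Samples will be relabelled by measured ALT/AST and necrosis, compared with genotype-matched vehicle groups and identically dosed controls. Prior endothelial Wls loss can prevent detectable injury despite residual Cyp2e1, so the catalogue labels could turn correct negatives into apparent misses. Narrow staining will not imply protection either, because other zonation mutants sustain reduced or unchanged damage. Sensitivity will be the fraction of confirmed injuries detected. Since the Wls evidence is sparse, a pilot will add earlier bleeds. Any extension to repair will induce deletion after CCl4 and verify comparable starting injury.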